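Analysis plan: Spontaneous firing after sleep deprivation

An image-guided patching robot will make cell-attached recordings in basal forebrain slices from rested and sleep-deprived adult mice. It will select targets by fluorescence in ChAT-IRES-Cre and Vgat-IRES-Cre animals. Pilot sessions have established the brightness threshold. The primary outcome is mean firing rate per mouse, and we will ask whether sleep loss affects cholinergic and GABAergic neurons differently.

Recordings will count as GABAergic only when labeled by adult viral injection. A Vgat reporter cross carries a permanent mark of earlier Cre expression and can label the bulk of local cholinergic neurons, which the robot would accept as valid targets. Mice will receive about 30 nl of fluorophore-only, Cre-dependent AAV at eight weeks, with recording four weeks later.

Cholinergic recordings will come from a ChAT-IRES-Cre × Ai14 cross, whose specificity is ordinarily near complete and comparable to that of virus. Within each cell type, both sleep conditions will share one labeling method.

These expectations do not hold in every laboratory or animal, so histology will precede data collection. Cholinergic specificity will be calculated as cells positive for both ChAT staining and reporter, divided by all reporter-positive cells in the sampled region. The acceptance threshold will be 95%, including for any viral replacement. GABAergic labeling will be assessed by Vgat in situ hybridization.

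Crossed mice with obvious off-target expression will be excluded. Fluorescence in injected Cre-negative littermates will prompt a lower titer or a new batch.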